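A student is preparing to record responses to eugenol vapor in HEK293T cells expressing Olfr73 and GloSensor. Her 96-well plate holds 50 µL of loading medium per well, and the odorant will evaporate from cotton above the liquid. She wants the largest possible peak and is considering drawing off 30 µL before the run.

**What would diffusion alone predict?** Eugenol should reach the cells sooner and be less diluted, which suggests a stronger response.

**What should she actually expect?** She could lose around two thirds of her peak. Drying, osmotic stress and loss of reporter substrate are possible causes, though none is established.

**How should she fill the plate?** She should keep all wells at 50 µL. Evidence for that starting point is limited, so she can check it in 10 µL steps, comparing peaks after subtracting unstimulated wells of equal volume.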